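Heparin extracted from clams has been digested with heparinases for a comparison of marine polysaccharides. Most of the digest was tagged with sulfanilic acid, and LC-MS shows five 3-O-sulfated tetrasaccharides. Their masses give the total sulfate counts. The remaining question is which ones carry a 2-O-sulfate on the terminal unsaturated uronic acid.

Heparinases cut by elimination, leaving a double bond that absorbs near 232 nm. Δ4,5-glycuronidase removes this unsaturated residue, and a 2-O-sulfate blocks it. However, 3-O-sulfated tetrasaccharides often survive without that sulfate, probably in part because the enzyme prefers a 6-O-sulfated neighbor. Since both possibilities can produce a surviving peak, survival cannot distinguish them.

The test must therefore act on the sulfate itself. Dilute 100 µL of tagged digest three- to fivefold in 5 mM sodium phosphate, pH 7.0, and incubate with 20 milliunits of Δ4,5 2-O-sulfatase alone for 24 hours at room temperature. Removing one sulfate subtracts 79.96 Da, so at charge z the adduct-corrected m/z falls by 79.96/z. Relative to untreated digest, a 2-O-sulfated parent shrinks while its product grows at another retention time. An unchanged peak probably has a free 2-OH.

The sulfate also sits near the chromophore and lowers its maximum by about 2 nm. Check untagged material against references of both types under identical conditions, and assign the position when both tests agree. Confirm important new clam structures by NMR.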